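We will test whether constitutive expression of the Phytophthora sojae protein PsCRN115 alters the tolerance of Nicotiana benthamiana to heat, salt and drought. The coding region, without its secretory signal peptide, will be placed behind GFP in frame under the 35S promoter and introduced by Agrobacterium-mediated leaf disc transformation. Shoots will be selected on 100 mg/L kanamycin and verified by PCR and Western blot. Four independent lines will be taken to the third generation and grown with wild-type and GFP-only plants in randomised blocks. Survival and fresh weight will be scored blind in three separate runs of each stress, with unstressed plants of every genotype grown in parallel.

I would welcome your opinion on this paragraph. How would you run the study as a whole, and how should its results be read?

I start with what survival and fresh weight respond to: stress injury, but also starting size and water use. A smaller transgenic plant dries its pot more slowly and can look drought tolerant. Your unstressed plants would reveal a size difference large enough to matter, and watering to matched pot weights would remove that advantage.

Could GFP distort PsCRN115's activity? It would have to block folding or cover an essential surface. GFP folds independently and is often tolerated, and interference would more probably weaken a phenotype than invent one, so this mainly qualifies a negative result. If PsCRN115 did nothing, I would expect the four lines to track both controls, perhaps with one outlier from insertion or tissue culture. Four independent lines are unlikely to shift together that way.

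I would run the study essentially as written, using homozygous lines raised without kanamycin, confirming full-length fusion protein in the tested generation, and choosing stresses that injure controls only partly. I would express fresh weight relative to each genotype's unstressed value. A consistent difference from both controls would show that constitutive GFP-PsCRN115 alters tolerance to that stress, while no difference would mean that the fusion has no detectable effect under those conditions.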